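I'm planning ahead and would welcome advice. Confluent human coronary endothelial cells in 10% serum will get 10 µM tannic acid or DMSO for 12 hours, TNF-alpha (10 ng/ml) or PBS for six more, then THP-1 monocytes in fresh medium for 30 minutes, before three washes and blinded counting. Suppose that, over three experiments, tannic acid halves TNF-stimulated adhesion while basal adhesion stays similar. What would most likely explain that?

Your count reflects how many THP-1 cells hold on through three washes, which depends on how much endothelium is present and how much VCAM-1, ICAM-1 and E-selectin it displays. The monocytes arrive in fresh medium, so they meet little tannic acid themselves.

If tannic acid had no anti-inflammatory action, could damage give the same result? It would have to remove or disable something like half the monolayer. That should be obvious while you count, and would probably shift basal adhesion too. Injury confined to the combination with TNF would escape the basal comparison, but 10 µM is only about 17 µg/ml, much of it bound to serum protein, so damage on that scale is unlikely. Intact monolayers with similar endothelial cell numbers in those wells would settle it.

Tannic acid also binds proteins, so if it stays in during stimulation it might capture TNF before it reaches the cells. That would likewise spare basal adhesion. However, 10% serum supplies roughly 4 mg/ml of competing protein, several hundred thousand times the mass of TNF, with albumin in molar excess over the tannic acid and a 12-hour head start. Since 10 ng/ml TNF is usually near the top of its dose response, most of it would need to be neutralised to halve adhesion. That makes capture the less likely explanation, and washing out before adding TNF would be a simple check if you later want to locate the site of action.

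The likeliest explanation is that tannic acid really dampens endothelial activation by TNF, probably through reduced NF-kappaB-driven induction of VCAM-1, ICAM-1 and E-selectin. Basal adhesion stays similar because resting cells have little of that programme to suppress. Your design is sound for showing the effect, and measuring surface VCAM-1 and ICAM-1 at the end of the six hours would test the mechanism.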